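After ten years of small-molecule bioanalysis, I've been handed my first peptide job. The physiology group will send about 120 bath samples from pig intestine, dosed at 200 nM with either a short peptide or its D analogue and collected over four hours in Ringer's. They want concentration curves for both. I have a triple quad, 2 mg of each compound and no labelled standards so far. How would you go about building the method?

I'd build one dilute-and-shoot MRM method for both. Your main new problems will be adsorption and proteolysis after sampling.

- Make 1 mM stocks, correcting for peptide content. Check multiply charged precursors and choose two transitions each.
- Start on C18 with 2 to 50% acetonitrile over five minutes and 0.1% formic acid, diverting salts.
- Use a related peptide of different mass as internal standard, since mirror images are indistinguishable here.
- Supply low-binding collection tubes containing internal standard and quench, giving 1% formic acid and 10% acetonitrile (less if retention suffers). Have samples spun and frozen promptly.
- Calibrate both from 1 to 300 nM in quenched, tissue-exposed Ringer's, checking stability and suppression in four-hour matrix.
- Look for free terminal glycines. Being achiral, they can still be trimmed, so the D analogue might last only about twice as long. This varies, so check with a pilot time course, monitoring losses from either end, as each peptide's main fragment may differ.

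If sensitivity falls short, add mixed-mode SPE. Request a tissue-free bath too, so sticking isn't mistaken for metabolism.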